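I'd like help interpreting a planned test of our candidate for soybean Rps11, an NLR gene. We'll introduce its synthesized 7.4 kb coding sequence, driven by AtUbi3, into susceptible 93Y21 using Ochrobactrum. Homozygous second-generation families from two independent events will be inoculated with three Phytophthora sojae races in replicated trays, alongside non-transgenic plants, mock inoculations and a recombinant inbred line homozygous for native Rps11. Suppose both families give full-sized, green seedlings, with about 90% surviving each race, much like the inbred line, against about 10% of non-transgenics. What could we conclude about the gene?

The main alternative to consider is that an NLR driven by a constitutive ubiquitin promoter could switch on defence without recognising the pathogen. That can happen, but autoimmunity strong enough to lift survival from 10% to 90% would usually bring stunting, chlorosis or spontaneous lesions. Your seedlings are full-sized and green in both families, and the mock inoculations let you check them without disease. Mild priming isn't strictly excluded, but it is an unlikely explanation for protection that matches the native gene against all three races.

An insertion effect or a change acquired in tissue culture could also alter susceptibility. However, it would have to produce the same strong resistance in two independent events, which is very improbable. The heavy losses among non-transgenics show that the inoculum worked and that 93Y21 has little protection of its own against these races.

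You could therefore conclude that this coding sequence is sufficient to confer resistance to the three tested Phytophthora sojae races in a susceptible soybean, at a level comparable to native Rps11 in this assay. Together with the evidence that made it your candidate, that is strong functional support for its being Rps11. The result would not by itself establish that it accounts for the locus's entire resistance spectrum, or that it carries no yield cost in the field.

To extend the claim, knocking out or silencing the gene in the resistant line would test whether it is necessary. If you have an isolate that overcomes native Rps11, showing that it also defeats the transgenics would confirm matching specificity. Neither is needed before reporting the successful complementation.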